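When does a negative result say more about what was left out than about what was tested?

A mutant of the gene activator EWS/FLI may scarcely switch on a reporter through a short DNA repeat alone, while performing well on the natural promoter that includes the repeat. Nearby factors possibly make up for its weakness.

The nerve-cell scaffold gephyrin, purified as trimers, forms no stable complex with its partner collybistin in plain buffer. Larger oligomers do, and brain lipids also permit assembly, probably because binding depends on gephyrin making an additional contact with itself. Each minimal test hides something that a fuller system reveals.

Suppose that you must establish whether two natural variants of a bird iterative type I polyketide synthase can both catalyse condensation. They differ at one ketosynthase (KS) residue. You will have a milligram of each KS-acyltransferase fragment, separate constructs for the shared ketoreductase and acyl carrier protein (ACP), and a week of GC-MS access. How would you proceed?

| Part tested | Context missing | Tempting error |
|---|---|---|
| DNA repeat | Surrounding promoter | The mutant is inactive. |
| Gephyrin trimer | Larger assembly or lipids | Collybistin cannot bind. |
| Excised ACP | Attachment to the synthase | Both variants are inactive. |

An excised ACP can receive its substrate normally yet give no product with an active KS, possibly because the two meet poorly once separated. The table suggests restoring context, but this system offers a shortcut that analogy cannot supply. The free-standing type II carrier of *E. coli* can work when changing linkers and conditions does not, though the evidence is qualitative and limited to one enzyme.

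Test each variant with both holo carriers in the first run. Use 100 µM carrier, 5 µM of each enzyme, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH. Confirm loading and KS priming, and after three hours release the product with alkali and look for KS-dependent 3-hydroxybutyrate. If a variant fails with both carriers, its fragment may be the problem, so test that variant as an intact synthase.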